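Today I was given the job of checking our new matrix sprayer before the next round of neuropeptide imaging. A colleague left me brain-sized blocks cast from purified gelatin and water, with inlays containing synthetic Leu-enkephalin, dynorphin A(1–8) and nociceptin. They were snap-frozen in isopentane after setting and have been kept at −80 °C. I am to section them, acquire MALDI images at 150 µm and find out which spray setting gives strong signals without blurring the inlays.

These peptide names, together with snap-freezing, made me pause. In fresh brain, peptidases cut such molecules before the tissue freezes and probably again when a section thaws. For that material I would heat at 95 °C within a minute of decapitation and freeze afterward.

But that loss requires enzymes, and my blocks contain only purified gelatin, water and synthetic peptides. There is no tissue or homogenate to supply peptidases. Heating would simply melt the gelatin and ruin the boundaries that I need to measure. Freezing was the right preparation.

I will cut serial sections at one thickness, thaw-mount them and dry them promptly. Each spray setting gets several sections, all acquired with the same laser settings. For each peptide, I will record the signal-to-noise ratio inside the inlay and plot intensity across its edge, comparing that profile with an optical scan taken before spraying. I will choose the setting that gives the strongest reproducible signal without detectable spreading beyond the inlay.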